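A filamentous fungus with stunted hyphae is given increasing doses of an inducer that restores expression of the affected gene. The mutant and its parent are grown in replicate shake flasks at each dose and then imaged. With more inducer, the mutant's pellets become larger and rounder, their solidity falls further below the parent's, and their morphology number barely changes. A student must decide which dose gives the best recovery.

**Does the steady score rule out recovery?**

No. It approximates (solidity/aspect ratio)^1.5, so equal proportional falls cancel, and it ignores size.

**Does lower solidity mean sicker pellets?**

It need not. Normal hyphae returning unevenly can roughen a smooth, stunted surface. This explanation has limited support, so examine the edges for healthy growth, injury or tracing errors.

**How should the student order the doses?**

Compare diameter, aspect ratio and the pelleted share of fungal area individually with the dose-matched parent, favouring smaller gaps. Count solidity only if microscopy shows that it reflects recovery.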